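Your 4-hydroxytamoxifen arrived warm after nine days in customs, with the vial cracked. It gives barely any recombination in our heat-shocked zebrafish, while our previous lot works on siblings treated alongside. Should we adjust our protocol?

No, keep your protocol and replace the vial. The old lot working on siblings points squarely to the new material. The crack could have let in moisture or let solvent escape, and heat and light can degrade 4-hydroxytamoxifen or convert it to the less active isomer. Raising the dose would risk toxicity and inconsistent results.

Send the supplier the lot number, photos, tracking record and your side-by-side result, and request a replacement or refund, ideally from local stock. Confirm that you ordered the same isomer grade as before. Bag the cracked vial as hazardous material until they reply.

Use the old lot meanwhile, saving enough to test the replacement against it. Store the new stock in single-use aliquots, protected from light, at −20 °C or colder.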